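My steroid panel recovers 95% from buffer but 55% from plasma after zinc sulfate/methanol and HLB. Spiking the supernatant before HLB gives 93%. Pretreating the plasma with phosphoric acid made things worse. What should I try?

Your steroids are most likely going down with the protein pellet. The 93% supernatant spike largely clears HLB and ion suppression, and acid probably worsened the trapping by aggregating the proteins. Confirm this by extracting a pellet with methanol and analyzing that separately.

I would omit the acid and try these in order:

1. Digest with proteinase K so that less steroid is trapped. Add 5 µL each of 20 mg/mL enzyme and 0.25 M CaCl2 per 250 µL of plasma and shake for 15 minutes at 37 °C. Precipitate as usual and load onto HLB at about 25% methanol or less. This may not close the whole gap, so compare spiked and endogenous yields with undigested aliquots, and run an enzyme blank.

2. Release the steroids with solvent before adding zinc. Add three to four volumes of methanol gradually while vortexing, and mix for 5 to 10 minutes. Compare with and without zinc sulfate afterward, and try acetonitrile alongside.

3. Re-extract the pellet. Resuspend it thoroughly in two to three plasma volumes of methanol, spin and pool the supernatants. This also recovers trapped liquid.

4. Skip precipitation. Dilute plasma with three volumes of 5% methanol and load it slowly onto HLB, checking the flow-through for steroid that stayed protein-bound. Residual protein can foul the LC column, so watch the backpressure.

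5. Fall back on liquid extraction. Two extractions with five volumes of MTBE, or supported liquid extraction, work well for unconjugated steroids but poorly for sulfates.

Whenever you increase the solvent, dilute back to your current organic percentage before HLB to avoid breakthrough. If you transfer only part of the supernatant, check that your recovery calculation allows for it.

Equilibrate labeled standards with the plasma for 20 to 30 minutes before digestion or extraction so that they track any remaining loss.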